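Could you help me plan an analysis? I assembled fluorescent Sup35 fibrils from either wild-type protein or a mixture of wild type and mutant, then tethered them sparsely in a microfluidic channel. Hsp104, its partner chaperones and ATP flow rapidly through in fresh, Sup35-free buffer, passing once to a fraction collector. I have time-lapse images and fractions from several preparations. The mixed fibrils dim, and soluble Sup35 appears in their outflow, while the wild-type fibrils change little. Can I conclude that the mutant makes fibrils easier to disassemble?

The detail that matters is your single pass of Sup35-free buffer. It supplies no monomer and sweeps away whatever is released, leaving the fibril ends almost nothing to capture.

In cells with a weak prion variant, aggregates continue to absorb soluble protein after translation is blocked. An unchanged soluble pool can then hide substantial release, and you would have to judge it against the falling wild-type pool. Your channel has no such pool, so you can measure release directly, as you intended.

1. Subtract the image background and divide each fibril's intensity by its starting value. Correct for bleaching with fibrils imaged identically in buffer alone.
2. Exclude fibrils that vanish whole between frames, since they have probably come off their tethers. Record how often this happens for each type.
3. Quantify soluble Sup35 in each fraction against standards. Confirm that it is monomeric, for example by gel entry in SDS without boiling, because small broken pieces can wash out too.
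4. Add up the monomer collected over time, and divide by the amount of fibril initially in the channel. Check that this is consistent with the fluorescence lost.
5. Run both fibril types without Hsp104 and without ATP to measure spontaneous loss, and subtract that background.
6. Compare the initial slopes of the release curves, using independent fibril preparations as replicates. Keep flow, chaperone concentrations, labeling and starting fibril lengths comparable.

If the mixed fibrils reproducibly yield more monomer, and that yield requires Hsp104 and ATP, you can conclude that they are more readily disassembled under these conditions. A flat trace with no protein in the outflow simply means little release. Whether the same difference holds in living yeast is a separate question.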